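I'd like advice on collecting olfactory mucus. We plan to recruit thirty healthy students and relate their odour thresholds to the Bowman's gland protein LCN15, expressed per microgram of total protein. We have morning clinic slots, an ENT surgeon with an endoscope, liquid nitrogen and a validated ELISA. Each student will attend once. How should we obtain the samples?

Your readout is a fraction, and its numerator comes from a small, recessed tissue surrounded by another that also secretes protein. In that arrangement, a collector can reach the right place and fill mainly with the neighbour's output. The sample looks generous while the fraction shrinks.

Olfactory mucosa lies in patches deep in the cleft, so a sponge placed by your surgeon would probably take up mostly respiratory mucus. LCN15 would read low, and a real relationship with threshold could be obscured.

Use a small head-down lavage. It is far more dilute, but expect roughly ten times more LCN15 per unit protein, although the evidence is limited and the explanation untested. Have each student kneel with their forehead on the floor, instil 1 mL of saline at 37°C into one nostril, and wait one minute. Catch the fluid as they stand, freeze it in liquid nitrogen, and store it at −80°C. Dividing by total protein cancels the saline. Confirm the source by comparing that ratio with the ratio in respiratory mucus from a ten-minute nostril sponge, since neither placement nor protein yield establishes it.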